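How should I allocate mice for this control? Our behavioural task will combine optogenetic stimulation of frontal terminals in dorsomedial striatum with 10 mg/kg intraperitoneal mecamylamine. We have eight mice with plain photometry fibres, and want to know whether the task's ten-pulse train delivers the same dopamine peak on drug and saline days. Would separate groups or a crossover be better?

**Best answer:** Strong stimulation combined with a possibly partial block makes me pause, because leftover capacity can keep an output normal. Yeast with faulty peroxisomal transport can still deliver cargo because its carrier protein is in excess. Perhaps for a related reason, your injection can spare optogenetic dopamine that local infusion reduces by about 60%.

That misleads people who infer that nicotinic receptors aren't involved. You are asking only how much dopamine this train delivers after this injection. If unblocked receptors keep the peak unchanged, then unchanged is the correct answer.

Keep your fibres and injections, and use a crossover. Give four mice drug first and four saline first, on separate days, using the task's exact timing. Set an acceptable difference beforehand, and compare the confidence interval for the within-mouse difference with that margin.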